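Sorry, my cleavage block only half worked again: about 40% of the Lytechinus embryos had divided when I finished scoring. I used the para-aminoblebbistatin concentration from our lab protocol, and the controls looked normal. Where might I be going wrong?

My best bet is that too little drug got in before the furrow formed. Add it about 10 to 15 minutes after fertilization and leave it on. Your protocol's dose may also be marginal, as this derivative is somewhat weaker than blebbistatin.

If you scored live, suspect the lamp too: several minutes of intense white light can restart cleavage, apparently by inactivating the drug. Safe exposure is uncertain, so keep cultures under foil and compare with a sample viewed your usual way.

Next time, split one batch between your usual dose, twice that (up to about 100 µM) and matched DMSO. Include fresh, fully dissolved stock at the usual dose: if that alone fixes it, your old stock was the problem.

Scoring time matters too, because furrows can ingress and then regress. Fix samples in dim light once controls finish first cleavage and again 20 minutes later, then stain the DNA. One cell with two nuclei is a successful block. If escape persists and any cleavage block will do, try cytochalasin D.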